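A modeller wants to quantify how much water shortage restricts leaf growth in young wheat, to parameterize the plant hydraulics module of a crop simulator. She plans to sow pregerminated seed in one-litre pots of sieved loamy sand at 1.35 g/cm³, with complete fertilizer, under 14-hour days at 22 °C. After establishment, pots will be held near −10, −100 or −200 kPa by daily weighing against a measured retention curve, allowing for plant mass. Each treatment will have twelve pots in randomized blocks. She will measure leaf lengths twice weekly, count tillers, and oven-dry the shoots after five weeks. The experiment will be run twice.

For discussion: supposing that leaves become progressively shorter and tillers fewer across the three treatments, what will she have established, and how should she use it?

Drying a soil changes more than its water supply, so the question is which changes could shorten leaves and suppress tillers. Nutrient diffusion slows, although complete fertilizer makes deficiency a less likely explanation. Poor aeration is improbable in loamy sand at −10 kPa, and would work against the observed trend. Plant mass is already allowed for in the weighing.

Mechanical resistance is harder to dismiss. Suction pulls grains together, so soil strengthens as it dries even at constant bulk density. Impeded wheat roots can signal the shoot to slow leaf expansion and tillering while the leaves remain well supplied with water. The fairly loose packing limits this risk, but strength will still tend to rise in the same order as the treatments. Leaf length, tiller number and dry mass cannot distinguish the two causes. A hydraulics module fitted to the whole response could therefore mispredict growth in other soils, or count impedance twice if the simulator treats it separately.

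The nominal potentials also need care. The retention curve of loamy sand is nearly flat at the dry end, and as a rough estimate only 10 millilitres per pot separate −100 from −200 kPa. Older seedlings can transpire more than that daily, while each small addition wets only part of the pot. The dry treatments may thus represent different watering cycles more than steady potentials.

She will have established, with good confidence, that drier regimes in this soil restrict shoot growth, but assigning the whole effect to water shortage risks overstating hydraulic sensitivity by an unknown amount. She should treat it as a combined soil-drying response and make two additions before fitting the module. First, she should include pots at −10 kPa, packed to match the penetrometer resistance of the dry treatments while remaining aerated, to estimate the mechanical contribution. Second, she should measure predawn and midday leaf water potential, and fit the remaining growth reduction against those values instead of the nominal soil targets.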